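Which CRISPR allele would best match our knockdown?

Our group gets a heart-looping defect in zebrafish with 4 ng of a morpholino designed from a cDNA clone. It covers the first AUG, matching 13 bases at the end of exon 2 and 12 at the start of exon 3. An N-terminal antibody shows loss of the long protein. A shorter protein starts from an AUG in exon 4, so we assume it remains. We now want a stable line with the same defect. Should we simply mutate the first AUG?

**Best answer**

Your 13/12 split puts each half of the target against a splice site in the pre-mRNA. Matches of about that length can cause intron retention. Retaining intron 2 might destabilize the message and reduce both proteins, whereas an AUG mutation could spare the short one. Your antibody cannot distinguish these possibilities, so you could spend months raising the wrong line.

First, confirm the exon boundaries and consecutive matches in your strain's genomic sequence, by PCR if necessary.

Next comes the essential experiment, which is RT-PCR on embryos given 4 ng. Primers in exons 2 and 3 will give the normal length plus intron 2 if it is retained. Expect the normal band too if inhibition is partial, and add an intronic primer if the intron is large.

Contaminating DNA and unprocessed RNA can produce that same upper band. It must remain after DNase, vanish when reverse transcriptase is omitted and be more abundant than in control-injected siblings. Sequence it to locate premature stops.

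Then quantify properly spliced message relative to a reference transcript. Do this even if the upper band is faint, because nonsense-mediated decay may be clearing it. Any maternal message that was already spliced escapes the splicing effect.

Finally, reproduce the looping defect with a non-overlapping morpholino and check close paralogues for mis-splicing. An oligo entirely within exon 2 can cause skipping even if it covers the AUG, so test such a replacement for a shorter product using exons 1 and 3.

Retention from split targets is poorly documented, and its frequency is unknown. If your splicing and transcript levels are normal, the AUG edit is a reasonable choice. If the shared message is depleted, measure the short protein and consider an allele that removes both forms.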